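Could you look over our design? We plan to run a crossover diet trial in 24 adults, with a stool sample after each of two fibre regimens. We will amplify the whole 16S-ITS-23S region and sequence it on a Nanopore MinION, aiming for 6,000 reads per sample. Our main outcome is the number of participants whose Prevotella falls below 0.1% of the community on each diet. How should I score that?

Most people would divide 3 by the read count and score a sample with no Prevotella reads as below 0.05%. That assumes the genus would have appeared if present. Long operon profiles can return nothing for an abundant genus, even while finding it in other samples. The evidence is slim, comes from PacBio sequencing and varies between laboratories, so your Nanopore setup needs its own test.

Before the trial, take a mock community of known composition, including Prevotella, from extraction to final table in duplicate. Align both raw and filtered reads to its known sequences, and look through the unassigned reads. Every member should come out near its expected level in both profiles. If processing loses a genus, repair the pipeline and retest. If the raw reads lack it, you need another assay that finds it in the mock.

A pass makes 3/N reasonable for the strains tested. Otherwise, record "not detected by this workflow", and score nobody as below 0.1% until targeted qPCR supports that figure.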